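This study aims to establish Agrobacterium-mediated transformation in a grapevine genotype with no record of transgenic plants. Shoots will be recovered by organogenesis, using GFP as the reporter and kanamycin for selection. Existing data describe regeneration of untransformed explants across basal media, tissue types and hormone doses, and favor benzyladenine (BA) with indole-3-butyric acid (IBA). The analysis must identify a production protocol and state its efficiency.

Regeneration of untransformed tissue can greatly overpredict transgenic recovery. Infected cells under selection may need different hormones, for unknown reasons, and related auxins are not interchangeable. We will therefore compare both auxin identity and dose on inoculated, selected explants.

1. We will retain the best basal medium and explant type. Infection will start at an OD600 of 0.8 with 72 hours of co-cultivation, adjusted for lasting fluorescence and limited necrosis.

2. BA at 1.5, 2.0, 2.5 and 3.0 mg/L will be crossed with IBA and, separately, indole-3-acetic acid (IAA) at 0.1–0.5 mg/L. Auxin levels will be 0.1 apart, since wider spacing could miss the response. If material is short, we will prioritize 2.5 mg/L BA with 0.4 mg/L IAA, adjacent doses and a small original-medium control. That optimum is weakly established in a single cultivar and requires testing here.

3. Each candidate will receive about 3/p explants for a 95% chance of at least one success at rate p, meaning 150 at 2%. These will span at least four plates and multiple infection batches.

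4. Assigned hormones will remain unchanged from preculture through shoot formation. After co-cultivation, explants will be washed with timentin, cultured with 150 mg/L timentin and 50 mg/L kanamycin, and transferred every two weeks. Selection must suppress uninoculated controls.

5. Cultures will receive two weeks of darkness and about four of light. Stunted buds will elongate on the explant in darkness for about five weeks, then root under selection with 0.05 mg/L naphthaleneacetic acid. We will allow for losing most shoots.

6. The primary outcome will be independent GFP-positive shoots per inoculated explant. Persistent fluorescent callus without shoots will prompt another auxin before any stronger infection.

7. Plants will be confirmed by transgene PCR, a negative vir PCR and Southern blotting. Their frequency, expected to be about 2% at best, will be reported separately from fluorescent buds.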